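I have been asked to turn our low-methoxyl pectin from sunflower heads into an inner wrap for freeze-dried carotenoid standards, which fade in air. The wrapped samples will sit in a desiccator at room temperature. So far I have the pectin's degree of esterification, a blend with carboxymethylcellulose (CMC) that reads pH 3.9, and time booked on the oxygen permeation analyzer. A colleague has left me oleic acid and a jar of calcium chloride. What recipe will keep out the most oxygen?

The choice that deserves thought is that jar. Chloride would take my blend down to roughly pH 3.5, which is also pectin's pKa, leaving half the carboxyl groups without the charge that calcium binds. Propionate and acetate are weak bases, so the same amount of calcium in those forms should give pH 4.4–4.8 and about 90–95% ionization. More bridging is the likely reason such films pass less oxygen. I'll take propionate, which also discourages mold.

1. Having no established dose, I'll use 1.9 mmol calcium for 3.0 g pectin and 0.9 g CMC. That means 354 mg anhydrous calcium propionate, or 334 mg acetate monohydrate. Going higher could crack the wrap.
2. I'll dissolve the pectin in 50 mL water at 80 °C and mix in the oleic acid. The CMC goes into 25 mL at 70 °C, and the two are combined at 75 °C.
3. I'll feed in the salt slowly, dissolved in another 25 mL, while stirring hard. The mixture gets 30 minutes of stirring at 75 °C before cooling to room temperature.
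4. I'll look for a pH between 4.4 and 5.0. Anything near 3.5 means much of the pectin is still protonated.
5. The liquid may be 1.5–2 times as viscous as a chloride mix. If it won't level, I'll draw it down with a blade set to 1.2 mm. Drying takes 18 hours at 40 °C.
6. I'll prepare controls with 211 mg anhydrous calcium chloride, run replicates of each under dry conditions to match the desiccator, and multiply every permeance by film thickness.

Those controls will decide the matter, since findings elsewhere are mixed and sunflower pectin may behave differently. I should expect less than a sixfold improvement from the salt alone. The desiccant stays, because either film will let water vapor through readily.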